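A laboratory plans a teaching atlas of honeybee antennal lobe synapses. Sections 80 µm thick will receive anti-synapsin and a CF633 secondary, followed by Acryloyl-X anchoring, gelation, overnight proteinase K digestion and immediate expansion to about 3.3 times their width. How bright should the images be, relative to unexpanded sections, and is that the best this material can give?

Model answer. Many would fear that gel chemistry will wipe out a far-red dye, but CF633 is suitable for this procedure.

The plan does, however, accept whatever signal emerges from a damaging treatment, without asking whether the target can still be detected. Such treatments often leave enough behind, because an assay needs so little of the original. Tuberculosis DNA extracted with alkali, which unzips the double helix, can after clean-up be sequenced by a method needing double strands. Nobody knows how enough survives or re-forms.

In the atlas, expansion spreads the dye through about 36 times the volume, on top of losses during gelation and digestion. Expect less than a thirty-sixth of the original fluorescence per unit volume. Taking that as the limit would underrate the material and sacrifice fine detail.

Digested honeybee sections can still bind antibody, and staining them again can improve signal substantially. Surviving epitopes or retained primary fragments may be responsible, and the size of the gain has to be measured. Add four days or more before expansion. After PBS washes, repeat the synapsin incubation at 1:50 for two days at 4 °C. Wash, give secondary at 1:250 for two more cold days, wash again, and expand through six 15-minute water changes.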